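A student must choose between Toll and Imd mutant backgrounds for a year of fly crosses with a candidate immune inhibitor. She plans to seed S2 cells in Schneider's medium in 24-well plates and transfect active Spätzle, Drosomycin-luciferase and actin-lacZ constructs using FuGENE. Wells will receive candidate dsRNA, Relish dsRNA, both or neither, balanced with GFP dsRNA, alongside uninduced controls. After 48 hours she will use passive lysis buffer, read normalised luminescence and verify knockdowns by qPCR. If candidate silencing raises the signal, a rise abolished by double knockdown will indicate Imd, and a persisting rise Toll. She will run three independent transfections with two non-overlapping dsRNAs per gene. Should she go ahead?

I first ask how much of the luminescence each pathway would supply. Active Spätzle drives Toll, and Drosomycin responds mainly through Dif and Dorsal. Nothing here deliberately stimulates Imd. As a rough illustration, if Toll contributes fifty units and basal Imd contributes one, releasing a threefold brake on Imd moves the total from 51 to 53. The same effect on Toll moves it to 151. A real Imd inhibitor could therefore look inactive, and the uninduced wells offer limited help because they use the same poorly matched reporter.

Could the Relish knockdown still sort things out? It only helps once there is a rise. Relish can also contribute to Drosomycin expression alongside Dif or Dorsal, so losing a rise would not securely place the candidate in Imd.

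What would a true Toll inhibitor look like, then? If those fifty Toll units need Relish at the promoter, silencing the candidate would raise the signal and the double knockdown would collapse it. Her rule would call that Imd, however good the qPCR and replication. This is worse than seeing no rise, which would merely leave her undecided, because it sends her confidently to the wrong flies.

I would therefore move the test upstream, where the pathways are more distinct. She should co-silence the candidate with MyD88 or with Imd, favouring Toll if only MyD88 knockdown removes the rise and suspecting Imd if Imd knockdown does. Labs differ on how much this reporter needs Relish, so she should first silence Relish, MyD88 and Imd singly in her Spätzle-stimulated cells. Induction should need MyD88 and not Imd, and any need for Relish would rule out her original test.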